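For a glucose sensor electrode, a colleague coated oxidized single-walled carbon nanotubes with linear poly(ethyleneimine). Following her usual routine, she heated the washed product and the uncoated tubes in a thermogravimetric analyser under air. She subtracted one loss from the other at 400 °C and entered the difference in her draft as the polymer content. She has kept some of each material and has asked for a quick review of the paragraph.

That figure may count burnt nanotubes as polymer, perhaps inflating the content two- or threefold. Polyamine coatings appear to make oxidized tubes combust early, an interaction that no separate blank captures.

She should have nitrogen determined in the dried product, the uncoated tubes and her linear polymer, then report 100 × (N_product − N_uncoated)/(N_polymer − N_uncoated) as the weight percentage. Support for early combustion comes from just one tube type, so she should compare both estimates. A much larger thermal value would point to it in her material too.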